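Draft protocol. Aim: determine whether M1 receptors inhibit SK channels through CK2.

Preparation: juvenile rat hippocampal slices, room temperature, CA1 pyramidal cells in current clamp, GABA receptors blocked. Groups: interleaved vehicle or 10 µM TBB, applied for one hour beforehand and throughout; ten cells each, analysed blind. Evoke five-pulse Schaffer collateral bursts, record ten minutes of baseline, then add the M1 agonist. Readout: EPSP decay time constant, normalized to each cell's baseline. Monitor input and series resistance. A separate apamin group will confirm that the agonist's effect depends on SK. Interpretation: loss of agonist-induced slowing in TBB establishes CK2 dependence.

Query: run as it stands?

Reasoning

The decay of a burst EPSP is an indirect measure of SK. It works when calcium entry, largely through NMDA receptors, recruits enough SK current to shorten the depolarization. M1 activation could also slow the decay by raising input resistance, but your monitoring and apamin group go a fair way toward addressing that. An hour should be reasonable for a permeant inhibitor, even at room temperature, and interleaving covers slice ageing.

The harder point is that the apamin group validates the readout only in untreated slices. Your interpretation needs it to work equally well after an hour of TBB. CK2 is constitutively active, so inhibiting it can change the starting state. It phosphorylates calmodulin bound to SK, lowering calcium sensitivity, and on that basis alone TBB should strengthen SK and leave plenty of room for slowing. However, CK2 also regulates NMDA receptors and the calmodulin on Kv7 channels, and TBB inhibits some other kinases. If pretreatment reduces the calcium signal or changes which conductances govern decay, the agonist could lose its effect even though M1 still inhibits SK by another route, such as PKC.

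Would you notice? Your baseline starts after TBB has acted, and normalization sets it to one in every cell. An already prolonged or SK-insensitive EPSP would therefore look just like a blocked pathway, and resting input resistance need not reveal it.

I can't say this will happen, but I am confident the draft cannot exclude it, so I would make two changes before running. Compare raw baseline decay constants between groups at matched EPSP amplitudes, and apply apamin to TBB-treated cells without agonist. If apamin still slows their decay while the agonist's effect is lost, you have good support for CK2 involvement. If apamin also fails, the TBB result cannot tell you how M1 signals.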